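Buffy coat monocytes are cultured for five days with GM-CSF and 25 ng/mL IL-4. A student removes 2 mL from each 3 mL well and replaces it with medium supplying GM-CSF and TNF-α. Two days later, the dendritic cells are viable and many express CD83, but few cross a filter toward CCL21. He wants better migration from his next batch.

**What probably limits migration?**

Up to about 8 ng/mL of IL-4 remains. During TNF-α maturation, even 1 ng/mL reduces CCR7, which cells need to follow CCL21.

**What should he change?**

He should pellet all the immature cells, wash them three times in plenty of cytokine-free RPMI, and give them 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only.

**How can he confirm the cause?**

Evidence is limited, so he should compare CCR7 and background-subtracted migration in one donor's cells matured with and without IL-4.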